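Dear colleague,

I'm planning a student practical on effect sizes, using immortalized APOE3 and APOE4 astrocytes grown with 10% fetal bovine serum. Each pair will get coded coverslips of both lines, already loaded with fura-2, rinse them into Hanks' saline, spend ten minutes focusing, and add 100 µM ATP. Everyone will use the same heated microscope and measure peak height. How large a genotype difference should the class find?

Dear colleague,

Variation between instruments needn't concern you, as everyone shares one microscope.

I would look instead at the rinse, which changes the cells' environment just before you ask how they normally behave. Cells answer to our procedures as well as to our intended stimulus. When botanists deliver reporter genes into cotton seedlings, the bacteria and some wetting agents switch on wound genes, so apparent promoter activity can partly reflect the delivery.

Your rinse is the unintended stimulus, and I expect the class to find almost no difference and conclude that genotype doesn't affect the peak.

These particular lines differ about 2.5-fold in serum, with APOE4 higher. After 2-5 minutes without it, APOE3 peaks rise to match, probably because lipoproteins are missing. Even your fastest students won't beat that. Give them Krebs-HEPES with 10% fetal bovine serum for rinsing, recording and diluting ATP, and rest the loaded coverslips in it for 20-30 minutes. Keep plain saline as a separately labelled treatment, followed on spare coverslips by five minutes back in serum, which should restore the gap.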